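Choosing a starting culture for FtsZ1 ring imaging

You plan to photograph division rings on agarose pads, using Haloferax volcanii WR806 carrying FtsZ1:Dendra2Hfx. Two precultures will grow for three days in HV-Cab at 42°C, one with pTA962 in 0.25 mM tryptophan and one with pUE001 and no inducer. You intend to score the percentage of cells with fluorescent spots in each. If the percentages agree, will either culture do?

Expect the percentages to agree even though the cultures behave very differently. Most cells in both have foci, but uninduced pUE001 gives several small spots, roughly ten times dimmer than the single large focus typical of induced pTA962. The dim spots disappear within 12 hours of tryptophan-free regrowth. About half of pTA962 cells still have foci after 18 hours of regrowth with tryptophan, so those foci would turn up in your ring images.

To see the difference, fix the imaging settings so that weak spots register and strong ones do not saturate. Take background from plasmid-free cells given the supplements they need. Record spot brightness, size and number along with the percentage, and tally normal rings separately.

To get a clean start, use pUE001, whose trpA gene lets WR806 make its own tryptophan. Leave tryptophan out of all its media, including the preculture, and add 0.45 mM uracil and 0.16 mM thymidine. Allowing for rings that will be faint by 18 hours, regrow the stationary cells in fresh medium for 12 to 18 hours before mounting them.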